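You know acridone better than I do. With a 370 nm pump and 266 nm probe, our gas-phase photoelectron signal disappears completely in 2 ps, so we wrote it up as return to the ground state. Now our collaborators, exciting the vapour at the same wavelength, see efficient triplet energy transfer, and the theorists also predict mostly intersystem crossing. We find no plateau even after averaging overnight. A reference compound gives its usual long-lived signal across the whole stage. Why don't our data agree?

Your probe very likely cannot ionize the triplet, so all three results can be right. Losing the signal shows that the population has left your detection window, which doesn't establish a return to the ground state.

A 266 nm photon supplies 4.66 eV. Taking acridone's ionization energy as roughly 7.6 to 7.7 eV, the state you prepare at 3.35 eV needs about 4.3 eV, which is within reach. The lowest triplet lies roughly 2.5 to 2.8 eV up and needs around 5 eV. The energy released in relaxation remains as vibration, which largely carries over into the ion and does little to help ionization. Overnight averaging won't overcome that, and your reference clears the stage alignment without testing this energy limit.

Your 2 ps could therefore reflect intersystem crossing itself, or passage into a dark singlet or higher triplet on the way down. I'd proceed in this order:

- Ask the theorists for vertical ionization energies from each relaxed singlet and triplet to the cation state with the same orbital hole. Ionization mainly removes the excited electron, so a state with a deeper hole, such as nπ*, needs to reach an excited cation state. This is the quickest check and tells you which probe you need.
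- Repeat with 200 nm (6.2 eV), made by mixing 266 and 800 nm in BBO if you have a Ti:sapphire system. Compare negative delays with 10, 100 and 500 ps, keeping the probe weak to limit its two-photon background. A plateau of electrons around 1 eV or below would support the triplet, and a rise matching your decay would link the two. A slower rise could mean an intermediate that even 200 nm cannot see, so sample the first 20 ps well.
- If 200 nm isn't available, try a synchronized 193 nm excimer laser with parent-ion detection. It will miss the rise but can reveal long-lived population. Gas-phase transient absorption is another fallback, and can show states these probes cannot ionize.

If an adequate probe still finds nothing, compare sample conditions. Collisions in your collaborators' vapour could change the triplet yield, which they can test by varying the pressure.

Meanwhile, change the manuscript to say that the population leaves the detection window within 2 ps, consistent with relaxation towards triplets. The measured decay remains useful, but I'd withdraw the ground-state assignment.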